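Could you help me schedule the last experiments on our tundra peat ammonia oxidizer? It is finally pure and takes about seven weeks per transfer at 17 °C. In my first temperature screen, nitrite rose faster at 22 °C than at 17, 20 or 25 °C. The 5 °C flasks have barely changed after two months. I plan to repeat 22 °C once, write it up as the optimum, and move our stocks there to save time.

Leave the stocks at 17 °C for now. Early speed at 22 °C may be temporary, and a culture can look acceptable in passage two yet slow again in passage three.

Over the coming months, maintain triplicate lines at 17, 20, 22 and 25 °C for three passages or more. Seed each new flask from its own predecessor, since returning to the stock would restart the exposure. Use 1 mM ammonium and transfer 20% whenever nitrite reaches 650 µM. Follow the old flasks to their plateau.

After each round, regress ln(nitrite) on time over the exponential stretch and compare the slope with earlier rounds. A temperature fails if its rate or plateau keeps losing ground to the 17 °C control. Extend any borderline line. Your optimum is the quickest temperature that holds steady, which could still be 22 °C. Describe fading lines as transiently active.

Give the 5 °C flasks about a year. Small gains there need sterile controls and an evaporation check, with cell counts to support a growth claim.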